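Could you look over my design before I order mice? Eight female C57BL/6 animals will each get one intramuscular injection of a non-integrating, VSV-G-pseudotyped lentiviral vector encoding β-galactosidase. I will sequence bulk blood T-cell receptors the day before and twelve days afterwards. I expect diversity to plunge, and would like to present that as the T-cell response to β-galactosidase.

Order mice for an empty-vector group as well, matching production, dose, route and schedule. Their diversity will also fall about tenfold, so the plunge alone cannot demonstrate a β-galactosidase response.

With RNA input and depth equalised, total the frequencies of clonotypes exceeding 1% in each mouse. Expect roughly a fourfold larger share with vaccine, and weigh that against animal-to-animal scatter. Then inspect β-chain segments individually, especially J segments, for biases recurring only in vaccinated mice. Present just the changes beyond empty vector as the antigen's effect.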